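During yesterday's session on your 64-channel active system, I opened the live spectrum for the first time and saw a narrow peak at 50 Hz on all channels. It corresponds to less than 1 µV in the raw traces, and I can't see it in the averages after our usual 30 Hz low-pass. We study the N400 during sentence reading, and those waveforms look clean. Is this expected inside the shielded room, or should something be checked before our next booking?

Yes, that is expected, and nothing needs checking before your next booking. The peak is mains pickup, and less than 1 µV in the raw traces is a good level. Shielding reduces interference without eliminating it, because low-frequency magnetic fields pass through ordinary shielding, and equipment and cables inside the room contribute a little. The peak stands out in the spectrum because its energy is concentrated at one frequency where the EEG itself is weak.

It won't affect your N400, which consists mostly of activity below 10 Hz. Your 30 Hz low-pass attenuates the mains signal, and averaging reduces it further when its phase varies across trials. Keep your current settings, with no need for a notch filter.

If you'd like to use the live spectrum during setup, save a screenshot next time as a baseline. Only a clear change from that would call for action:

- If one channel shows much more 50 Hz than its neighbours, add a little gel and reseat that electrode.

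- If the peak grows severalfold on all channels, check the ground and reference contacts first, then look for a newly plugged-in charger or a power cable near the leads. Let us know if it persists after that.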